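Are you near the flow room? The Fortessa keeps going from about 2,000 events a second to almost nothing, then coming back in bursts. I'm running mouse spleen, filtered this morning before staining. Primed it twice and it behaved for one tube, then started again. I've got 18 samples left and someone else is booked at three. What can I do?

That sounds like a recurring partial clog, since spleen clumps again after staining. Refilter each sample through 35 to 40 µm mesh just before running, and dilute in cold buffer with 2 mM EDTA.

While you filter, run FACSClean on high for five minutes, then water for five. Try beads next. If they run steadily, carry on, with a little water between samples.

If beads also stutter, check for a cracked tube or worn Bal seal, low sheath, a loose tank lid, full waste or air in the sheath filter. If those are fine, call the facility staff.

Run your key samples first, and gate out the bursts using Time. If three gets close, fix the rest in 2% formaldehyde for 15 minutes, wash, and refrigerate in the dark for tomorrow.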